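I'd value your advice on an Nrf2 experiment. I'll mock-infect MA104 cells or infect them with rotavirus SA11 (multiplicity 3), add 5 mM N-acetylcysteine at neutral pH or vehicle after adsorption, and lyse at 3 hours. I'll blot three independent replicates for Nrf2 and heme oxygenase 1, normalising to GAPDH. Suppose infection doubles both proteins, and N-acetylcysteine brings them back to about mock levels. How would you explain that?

Nrf2 is made continuously and normally destroyed within tens of minutes, because Keap1 delivers it to a ubiquitin ligase. When oxidants modify reactive cysteines on Keap1, that turnover slows. Nrf2 then accumulates, enters the nucleus and switches on genes with antioxidant response elements, including heme oxygenase 1. N-acetylcysteine supplies cysteine for glutathione synthesis and makes the cell's thiol environment more reducing, which weakens this trigger.

Since your result would be a fall in protein after adding a compound, it is reasonable to ask whether the compound is simply harming the cells. That would require substantial injury within three hours, and 5 mM N-acetylcysteine is a routine dose that cultured cells generally tolerate for much longer. You have also neutralised it, removing the acidity that commonly causes trouble. Loss of cells would reduce GAPDH along with your targets, and your mock cells given N-acetylcysteine show its effect without virus. Toxicity is therefore a very unlikely explanation.

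I would read the result as an early, redox-dependent activation of the Nrf2 pathway by rotavirus. Infection shifts the cells towards a more oxidising state, Nrf2 builds up, and its target heme oxygenase 1 rises with it. N-acetylcysteine buffers that shift, so Nrf2 continues to turn over and both proteins stay near mock levels. The timing fits, because Nrf2 can accumulate within an hour and heme oxygenase 1 can follow within a few hours. At a multiplicity of 3, roughly 95% of cells should be infected, so the lysate represents infected cells well. Adding the compound after adsorption also means that it cannot have interfered with initial attachment.

You could report that SA11 infection raises Nrf2 and heme oxygenase 1 about twofold by three hours, and that the rise is antioxidant-sensitive, consistent with early oxidative stress driving the cell's Nrf2 defence.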